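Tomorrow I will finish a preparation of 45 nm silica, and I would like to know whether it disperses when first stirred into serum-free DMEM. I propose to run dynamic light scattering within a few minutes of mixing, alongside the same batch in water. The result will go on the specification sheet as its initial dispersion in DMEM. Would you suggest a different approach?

Dynamic light scattering suits this question. It becomes misleading when a good serum-free reading is taken to mean that silica will stay separate on cells, where micrometre-sized clumps can defeat STED counting. Your measurement involves no cells and concerns only the freshly mixed liquid, so you need neither serum nor cell images. Match the concentration and temperature of the two samples, enter the appropriate viscosity for each, and compare size distributions and polydispersity across repeat readings. Run it tomorrow as proposed, and put the time after mixing on the sheet.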